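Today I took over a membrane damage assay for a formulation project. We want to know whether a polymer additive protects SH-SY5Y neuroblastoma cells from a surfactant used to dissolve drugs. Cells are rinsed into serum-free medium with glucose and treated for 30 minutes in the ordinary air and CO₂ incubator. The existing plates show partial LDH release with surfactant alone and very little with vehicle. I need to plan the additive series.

I would question this medium if the cells were facing prolonged hypoxia with glucose available. In that setting, taking serum away can remove most of the injury, probably because resting cells use less ATP to build proteins. That observation is limited to one line and findings in other cells conflict, so I would check it with and without serum in any future hypoxia project.

These cells have normal oxygen, however, and the surfactant acts directly on their membranes within minutes. The damage does not depend on an energy shortfall, and I can already see it. Serum would add background LDH and could bind the surfactant, so I will keep the current medium.

I will hold the surfactant concentration fixed and vary the polymer, including vehicle, surfactant-only and polymer-only wells. With matching cell-free blanks and Triton maxima, I will calculate percent release as 100 × (sample − blank)/(maximum − blank). After confirming in lysate that neither ingredient distorts the LDH reaction, I can read a repeatable decrease as membrane protection.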